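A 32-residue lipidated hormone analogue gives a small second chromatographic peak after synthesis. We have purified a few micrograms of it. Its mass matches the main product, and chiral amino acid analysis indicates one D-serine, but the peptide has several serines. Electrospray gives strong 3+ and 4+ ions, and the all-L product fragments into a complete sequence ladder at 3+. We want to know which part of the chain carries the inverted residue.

Start from what a fragment spectrum records. Inversion changes no mass, so both peptides give fragments at the same m/z. It can, however, change how readily nearby bonds break, so the information must lie in intensities.

Those intensities also depend on precursor charge. It is tempting to deduce that 3+, with less mobile protons, preserves stereochemical differences better. Yet 3+ can give a complete ladder without revealing a site that 4+ shows. A ladder proves that bonds break, without proving that their breaking responds to chirality. The mechanism is unknown, so this choice cannot be derived. With so little of a long lipidated peptide, isolate 4+, checking it first on a known central epimer if you have one.

The remaining steps follow from measuring a small difference.

1. Excess energy erases the contrast, so start higher-energy collisional dissociation at 20% normalised collision energy. Tune for contrast rather than signal, staying well below 40%.
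2. Intensities scatter, so collect about twenty spectra each of the impurity and the all-L product under identical conditions.
3. Loading varies, so match b and y ions within 10 ppm, keep fragment charges separate, and calculate I = fragment intensity / sum of all matched intensities.
4. Doubly charged y ions are the most informative. For each, calculate ΔI = mean I(impurity) − mean I(reference) and apply a t-test. Independent reference runs should give ΔI near zero.
5. Plot ΔI along the chain and take the strongest significant gain. Since y(n) comes from cleavage after residue 32 − n, and the enhanced cleavage lies one or two bonds C-terminal to the D-residue, the candidates are 32 − n and 31 − n.

A gain at y(15) would therefore suggest residue 16 or 17. Report a window of about three residues, because the offset varies. A flat profile excludes nothing, since sites near the termini can be silent. The evidence for this approach is narrow, so confirm the assignment with a synthetic epimer.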